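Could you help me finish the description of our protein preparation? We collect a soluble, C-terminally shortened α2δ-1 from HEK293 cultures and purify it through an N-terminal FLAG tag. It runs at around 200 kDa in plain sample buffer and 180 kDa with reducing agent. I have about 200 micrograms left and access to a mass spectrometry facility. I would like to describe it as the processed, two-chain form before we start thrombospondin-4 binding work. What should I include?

Soluble α2δ-1 of this kind can run about 20 kDa lower after reduction even when most of it has never been cleaved. The effect is unexplained and closely imitates departure of δ, so neither the direction nor the size of your shift supports a two-chain description. Real cleavage would let reduction strip both the C-terminus and a measurable mass from the main species. I would test those two predictions.

1. Write down the expected loss. For truncated δ, allow about 11 kDa of polypeptide plus its sugars.

2. Obtain a δ-specific antibody and blot the protein with and without reductant. A C-terminally tagged version also works, but your present FLAG tag follows the large chain in either case. If the 180 kDa band still carries δ, it contains uncleaved protein.

3. Use a gradient gel and image the whole membrane. Look for liberated δ, which lies around 25 kDa when tagged. A trace there, with strong signal remaining above, points to a small cleaved population.

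4. Give the facility two samples of this very batch, one untreated and one kept in 10 mM DTT overnight at 4 °C. Ask for desalting followed by linear-mode MALDI-TOF with sinapinic acid. Subtract the reduced mass from the unreduced mass. A single chain should change by no more than about 0.1 kDa, far short of the loss in step 1. Do not use the sequence mass as your reference, as glycans can add tens of kilodaltons.

5. Read the results together. If the blot shows extensive release but the mass holds steady, reduction may have been incomplete, so redo it under denaturing conditions. Describe the predominant form without quoting a precise fraction.

For now, state both apparent sizes, explain that they leave processing unresolved, and say that the protein is probably mostly uncleaved, perhaps with a minor cleaved component. Such preparations still bind thrombospondin-4, so your planned work remains reasonable. Do not assume that they reproduce mature channel regulation.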